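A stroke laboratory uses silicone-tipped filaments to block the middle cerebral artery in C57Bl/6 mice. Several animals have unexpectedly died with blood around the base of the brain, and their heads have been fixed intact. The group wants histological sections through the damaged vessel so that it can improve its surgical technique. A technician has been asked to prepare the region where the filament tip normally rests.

A filament meets the internal carotid's proximal intracranial bend before reaching its destination. Passing requires a turn of 180° minus the vessel angle, which is a sharp turn in C57Bl/6 mice. A stiff tip may go straight instead, and deliberate perforations usually appear to occur there. Sampling only the destination could therefore miss the injury.

Cut flush with the carotid canal, keep everything through the bifurcation and both branch origins, and section proximally first. Sites vary, and coated tips may behave differently, so check by tracing yours in freshly euthanized mice.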